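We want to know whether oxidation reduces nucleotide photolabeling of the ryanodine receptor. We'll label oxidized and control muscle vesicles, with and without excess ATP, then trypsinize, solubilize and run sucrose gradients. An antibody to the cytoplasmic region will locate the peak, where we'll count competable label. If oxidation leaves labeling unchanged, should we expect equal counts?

You are using one fraction to represent a total in two conditions. If the conditions partition differently, a change of location looks like a change of amount. Worm lysates cleared without detergent show this: a protein can seem depleted in a mutant merely because more went into the discarded pellet.

Your peak holds only what stays on the cut receptor. A large, heavily labeled piece can remain near the top, probably freed by detergent, while the complex sediments normally, and your antibody follows only its own epitope. Whether oxidation affects this is unknown. Greater release would mimic reduced labeling and lesser release would mimic a gain, so equal counts aren't assured.

Expect equality only for receptor label summed over the whole gradient. For both conditions, run every fraction and the pellet on gels. Identify competable bands by mass spectrometry, as the calcium pump also binds nucleotide, and total the receptor's bands with correction for loading. Check those totals against undigested receptor, and compare the peak's bands with a directly loaded digest of labeled, purified receptor.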